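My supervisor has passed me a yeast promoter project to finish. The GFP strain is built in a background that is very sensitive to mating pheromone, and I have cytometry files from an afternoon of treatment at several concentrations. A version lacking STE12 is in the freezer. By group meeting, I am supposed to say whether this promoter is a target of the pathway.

Most people would divide treated by untreated fluorescence, then check the knockout. But even an unregulated promoter can give three- or fourfold brighter cells, with dose and Ste12 dependence, including in far1Δ strains. Pheromone raises reporter per cell generally.

I'll rerun with matched constitutive reporters and reporter-free cells at each concentration. My readout will be (fluorescence minus treatment-matched background)/linear side scatter, expressed relative to untreated cells. If the constitutive reporters flatten to about one while mine clearly changes, I'll have a candidate target to confirm by measuring mRNA.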